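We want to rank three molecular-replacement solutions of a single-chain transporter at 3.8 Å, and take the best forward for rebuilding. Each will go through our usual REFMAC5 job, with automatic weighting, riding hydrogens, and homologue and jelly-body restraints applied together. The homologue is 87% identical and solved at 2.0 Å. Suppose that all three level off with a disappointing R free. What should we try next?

When every candidate disappoints, examine what they all passed through, particularly any setting admitted because it supposedly can't hurt. Such settings escape testing, yet anything that enters the calculation can shift its outcome, even if it adds nothing to be fitted.

Your hydrogens belong in that category. At worse than 3 Å, REFMAC5 usually ends about half a percentage point higher in R free when they are present, and occasionally nearly two. Why is not known, and your version may behave differently. That wouldn't explain a grossly wrong solution, but you could blame the models for a shortfall that comes partly from the job, and start rebuilding from a poorer fit than necessary.

Rerun all three with MAKE HYDROGEN NO. Leave the weighting automatic, since a small fixed weight usually does worse. Also separate the restraints. Use the homologue alone for 40 cycles, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, and then jelly-body restraints alone for 20 cycles at sigma 0.01. If they still stall, repeat molecular replacement with other conformations.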